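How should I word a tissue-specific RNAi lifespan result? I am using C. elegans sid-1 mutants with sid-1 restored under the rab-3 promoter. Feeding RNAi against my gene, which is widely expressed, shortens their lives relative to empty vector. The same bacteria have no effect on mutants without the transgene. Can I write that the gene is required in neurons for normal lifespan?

People usually credit the promoter's nominal tissue, but specificity can fade with age. Transgenes driven by rab-3 can express in the intestine from about adult day 5, and rab-3p::sid-1 worms can respond to intestinal RNAi. Your control lacks the transgene, so it misses this. Few constructs have been examined, so measure reporter silencing in your strain's neurons and gut on days 1, 5 and 10. Also test whether intestine-only knockdown reproduces the shortening. Until then, write that the gene acts in neurons, intestine or both.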